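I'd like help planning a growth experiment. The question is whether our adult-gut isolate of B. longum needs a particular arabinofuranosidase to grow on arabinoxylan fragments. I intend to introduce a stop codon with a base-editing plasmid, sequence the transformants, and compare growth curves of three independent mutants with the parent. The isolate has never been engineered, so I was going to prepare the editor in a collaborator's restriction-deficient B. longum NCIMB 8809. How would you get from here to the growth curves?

Your mutants depend on getting transformants, so settle the plasmid source first. The collaborator's strain may not help just because it is B. longum. In DSM 20219, another member of the species, its plasmid transforms worse than unmethylated DNA. How often that happens is unknown. You have no restriction-deficient derivative of your own isolate, which would be the first choice, so start from unmethylated plasmid and make the borrowed donor prove itself.

1. Build and sequence the editor in ordinary E. coli. Prepare it from that strain, from dam⁻ dcm⁻ JM110 and from the collaborator's strain. Check amount and integrity on a gel.

2. Grow one batch of the isolate anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill, wash twice in cold 10% glycerol and concentrate 75-fold.

3. Mix 100 µL aliquots with 0.5 µg of each preparation in triplicate, and include a no-DNA control. Hold on ice for 15 minutes. Pulse for 5 ms in 1 mm cuvettes, using one voltage throughout, tuned for your instrument.

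4. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select. Keep the source that clearly gives the most colonies, or the easiest if they tie.

5. If all are poor, try a small plasmid with the same replicon and marker. Colonies would show that the pulse, selection and replicon work. Empty plates would leave restriction possible, so revisit those basics before building a donor from your isolate. To build one, put early stops in its restriction endonuclease genes and preserve the methyltransferase and specificity genes.

6. Using your chosen source, pick colonies from separate electroporations, restreak them and sequence the target. Cure the editor from three confirmed mutants, then grow them beside the parent on arabinoxylan fragments and on a control sugar.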